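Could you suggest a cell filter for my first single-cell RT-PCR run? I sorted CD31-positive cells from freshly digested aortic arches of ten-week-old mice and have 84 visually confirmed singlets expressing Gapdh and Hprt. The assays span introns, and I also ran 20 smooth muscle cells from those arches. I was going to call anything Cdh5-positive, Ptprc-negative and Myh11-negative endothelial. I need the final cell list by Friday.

Change the Myh11 requirement first, because it could leave your list empty. Preamplification picks up traces, and fresh aortic endothelium can be weakly positive throughout. That observation has a thin evidence base, so check it against your 20 muscle cells.

1. Plot Myh11 Ct for both groups. A weak signal across most candidates calls for a threshold, while a few at muscle strength are probably contaminants or doublets.

2. Place the threshold halfway between the two median Ct values, provided that lands in a clear gap. Retain Cdh5-positive cells whose Myh11 comes up later or never, and mark any overlap as ambiguous.

3. Verify those calls with other genes, adding assays if necessary. Gpr116 and Eltd1 should generally be present, and the muscle genes Lgr6 and Mrgprf low or absent. Treat cells strong for both sets as likely doublets.

4. Drop Ptprc-positive cells as planned.

5. Tally what each rule removes, then shift the threshold one or two cycles each way to see how stable Friday's list is.

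If most candidates turn out to have no Myh11 at all, your original filter is fine.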